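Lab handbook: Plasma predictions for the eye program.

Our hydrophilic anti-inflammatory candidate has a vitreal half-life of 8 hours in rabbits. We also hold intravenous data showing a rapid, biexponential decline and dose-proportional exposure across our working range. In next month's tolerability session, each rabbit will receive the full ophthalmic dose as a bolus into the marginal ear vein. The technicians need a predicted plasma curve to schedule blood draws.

1. Use the ordinary two-compartment intravenous model. Drug injected into the vitreous can linger in an intermediate stage and peak late in plasma, requiring a transit compartment, but this dose enters a vein.
2. Put the entire dose in the central compartment at time zero. Vitreal half-life does not govern its arrival.
3. Sample within minutes, then through both decline phases, because concentrations start highest.
4. Revisit this plan for intravitreal dosing. Evidence for the delay is mixed, so check it then with early and late draws.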